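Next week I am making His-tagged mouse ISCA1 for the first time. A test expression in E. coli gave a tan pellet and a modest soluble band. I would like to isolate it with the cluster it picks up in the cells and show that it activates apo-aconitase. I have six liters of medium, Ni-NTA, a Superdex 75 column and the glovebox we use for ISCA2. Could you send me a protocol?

Purify ISCA1 cold and in air, and save the glovebox for the assay. Unlike ISCA2, it can precipitate anaerobically yet stay soluble in air with a nearly full, transferable [2Fe–2S] cluster. The precipitation is an unexplained observation on one construct, and other labs' results are mixed, so check with a pilot.

1. Induce overnight at 20 °C. Expect possibly severalfold less protein than with ISCA2.
2. Split a pilot pellet. Take one half through steps 3–5 in air and the other anaerobically, with identical buffers.
3. Sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Spin at 144,000 × g for 90 minutes.
4. Incubate the supernatant with DNase I and 10 mM MgCl₂ for 45 minutes, then reclarify.
5. Bind to Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF. Elute with 200 mM imidazole.
6. Compare spectra first, looking for bands at 320 and 420 nm. ISCA2's extra shoulders are not required. If the spectra differ, default to anaerobic purification, because oxygen can alter cluster type or binding site while leaving protein loaded.
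7. If they match, measure iron and sulfide and choose the higher cluster yield: moles of soluble monomer × occupancy / 2. Occupancy is the smaller of iron and sulfide per monomer.
8. If only air works, confirm cluster type independently, for example with whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures. Expect [2Fe–2S].
9. Gel-filter a portion in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT, expecting mostly dimer. Confirm that the cluster survives this and a freeze–thaw before committing the batch. Avoid stripping it, since apo-ISCA1 is unstable.
10. Assay anaerobically with at least four irons per apo-aconitase. Include DTT, because fusing two [2Fe–2S] clusters requires electrons.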